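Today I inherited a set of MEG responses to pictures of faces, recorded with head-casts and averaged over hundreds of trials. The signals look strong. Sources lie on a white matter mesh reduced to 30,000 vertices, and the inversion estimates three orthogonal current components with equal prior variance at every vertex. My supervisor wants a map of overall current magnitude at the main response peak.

Do the mesh normals need attention? They matter when each dipole is locked to one direction. In that case, refining white normals moves them about 10°, beneath MEG's roughly 15° resolution, and I would use white-to-pial vectors, which move them about 25°. Here, though, all three components are estimated on equal terms, so the normals constrain nothing. Rotating the local axes would leave the current magnitude unchanged. I will run the existing inversion and map the square root of the summed squared components at the peak.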